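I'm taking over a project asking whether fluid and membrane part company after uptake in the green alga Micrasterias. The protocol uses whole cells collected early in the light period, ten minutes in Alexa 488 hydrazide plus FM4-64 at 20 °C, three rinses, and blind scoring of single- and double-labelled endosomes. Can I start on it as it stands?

The scoring is careful, but it presumes equal access for two unlike substances through a thick coat. What a treatment fails to reach behaves as though it weren't there. I remember that cleanup columns miss bacterial DNA in sputum RNA unless the bacteria are first cracked with beads, probably because their walls keep it out of reach.

My algae have walls too, and will be forming vesicles while the dyes are still seeping in. If one lags, I'll count too many single-labelled endosomes and find exactly the separation I'm looking for.

So it isn't ready. Short warm labelling gives that misleading pattern in Chara, probably because the dyes reach the plasma membrane at different times. I can only suspect it here, so I'll add cells loaded while endocytosis is paused. They get ten minutes of chilling, 45 minutes on ice in 2 mM Alexa with 10 µM FM4-64, and a cold wash. I'll check that they have no internal spots before warming and that they recover afterwards. Both groups get a 40-minute chase, and I'll consider sorting only if the mismatch survives longer cold loading and a check of detection limits.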